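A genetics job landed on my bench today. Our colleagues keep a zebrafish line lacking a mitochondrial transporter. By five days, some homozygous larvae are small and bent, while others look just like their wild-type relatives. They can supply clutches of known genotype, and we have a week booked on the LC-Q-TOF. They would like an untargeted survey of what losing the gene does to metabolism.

One genotype is producing two kinds of animal, and I want that distinction to survive extraction. If I grind up dozens of mutants together, a large shift in the bent fish will look like a modest shift in all of them.

Do I need that much tissue anyway? Probably not. At this age, a sensitive instrument can deliver about the same number of filtered features from one larva as from ten. Not every lab finds this, so my first run will compare one, two and ten per tube. I will combine animals only if singles clearly lose coverage or compounds my colleagues need.

Otherwise, I will photograph, score and freeze each larva separately, taking 8–12 per genotype and including both straight and bent mutants. Each gets freeze-dried, milled with beads in 500 µL of 80% isopropanol and spun down. Leftover wild types make the quality-control pool, diluted to single-larva strength.

Labeling a principal component plot by body shape will show whether straight mutants differ too. It cannot tell me whether the chemistry causes the bending or follows it.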